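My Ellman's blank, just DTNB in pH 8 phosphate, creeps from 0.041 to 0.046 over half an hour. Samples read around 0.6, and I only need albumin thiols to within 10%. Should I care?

No. A drift of 0.005 is less than 1% of your sample signal, well inside the 10% you need. DTNB hydrolyses slowly at pH 8, releasing the same yellow product that thiols do, so a slight creep is normal.

Add DTNB to the blank and samples at about the same time, read them together once the colour has plateaued, and subtract the blank. That cancels most of the drift, so you can carry on with the reagent you have.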